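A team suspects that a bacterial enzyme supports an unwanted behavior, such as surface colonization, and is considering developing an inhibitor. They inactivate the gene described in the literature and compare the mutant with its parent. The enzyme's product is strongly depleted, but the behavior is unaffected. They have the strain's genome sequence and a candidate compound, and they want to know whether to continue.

**1. Does the depletion justify rejecting the target?**

No. It establishes that this copy helps fill the measured pool. A paralog, meaning a related gene in the same genome, may contribute little product and still control the behavior. In Acinetobacter baumannii, cells lacking PPK1B have less polyphosphate and normal biofilm, while cells lacking PPK1A have roughly normal polyphosphate and less biofilm. Knocking out only the main producer can thus miss an inhibitor's entire effect.

**2. What genetic work should come before a verdict?**

The team should search the genome by protein similarity, because names and papers can overlook copies. They should also list other families making the product and determine exactly which copy their mutant lacks. If only one enzyme catalyzes the reaction, the original result carries much more weight.

Otherwise, they should measure product and behavior separately in a mutant of every paralog. Crucially, normal product is no reason to discard a mutant, and low activity in vitro is no reason to skip a copy. If all single mutants behave normally, a combined mutant tests redundancy. Phase variant and passage history must match across strains, and fresh cultures should be compared with passaged ones.

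**3. How should they connect the compound to a particular copy?**

They should verify it against each purified isoform, choose a dose from dose-response and growth curves, and give every strain compound or vehicle. They then fit a two-way ANOVA, phenotype = genotype + treatment + genotype × treatment, with Tukey comparisons.

The relevant mutant should look like the treated parent and show no additional reduction, provided the assay has not bottomed out. Continued response suggests another target, possibly a remaining paralog. Complementation or an independent allele confirms the assignment, which holds for that isoform and endpoint alone.

Support for this pattern is narrow and differs between labs, so the team should treat it as a possibility to test with their own mutants.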